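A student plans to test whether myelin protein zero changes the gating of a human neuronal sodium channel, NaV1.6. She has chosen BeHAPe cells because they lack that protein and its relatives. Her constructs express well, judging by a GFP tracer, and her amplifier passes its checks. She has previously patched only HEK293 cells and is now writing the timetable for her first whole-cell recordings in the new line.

**Why should she change her familiar preparation?**
Fresh medium and pipetting shear cause BeHAPe cells to bleb, which can make sealing impossible.

**What should replace it?**
Over a week beforehand, she starts conditioned medium, harvesting and filtering it a week after confluence. The day before patching, she detaches cells with Versene, suspends them in that medium, separates them through 10 µm mesh with minimal pipetting, and plates them thinly in it.

**What limits her on recording day?**
Each dish lasts about 30 minutes in bath solution. Blebbing is only reduced, so she must still select smooth cells.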